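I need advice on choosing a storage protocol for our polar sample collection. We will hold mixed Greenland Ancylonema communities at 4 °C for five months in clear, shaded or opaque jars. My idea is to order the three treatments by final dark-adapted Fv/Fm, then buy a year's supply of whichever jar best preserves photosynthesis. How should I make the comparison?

Base the purchase on electron transport. Stored this long at 4 °C, these algae keep an Fv/Fm around 0.5 although photosystem II transport is undetectable, so your winner could show no activity.

Record rapid light curves alongside Fv/Fm from the first day: at least 5 minutes' darkness, then nine irradiances (E), 20 seconds each, from 0 to 3,480 µmol photons m⁻² s⁻¹. Use rETR = 0.5 × E × (Fm′ − F)/Fm′ and compare how much of its initial maximum each treatment retains.

Fv/Fm alone establishes just lingering variable fluorescence. If no treatment shows transport, name no winner and postpone the order.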